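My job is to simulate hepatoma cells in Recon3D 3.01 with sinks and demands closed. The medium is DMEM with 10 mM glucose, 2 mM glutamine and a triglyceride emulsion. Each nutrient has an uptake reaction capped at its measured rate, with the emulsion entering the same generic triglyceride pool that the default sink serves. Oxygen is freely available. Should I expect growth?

The closed sinks make me pause, because a model can depend on them for abstract building blocks that its own pathways never produce. In lipid-free medium, this one loses its Rtotal acyl groups that way. It cannot derive them from real acyl-CoAs, so it makes no biomass phospholipids.

But that failure requires that nothing else deliver those groups. The default sink sustains growth by providing generic triglyceride, and my uptake reaction provides the same metabolite. The carbon and energy that come with it are legitimate too, since the cells really are given this lipid and the limit is measured.

So I expect positive growth, at a rate set by the uptake bounds. I'll keep the sinks closed, enter the medium as specified and maximise biomass on the network as it stands.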